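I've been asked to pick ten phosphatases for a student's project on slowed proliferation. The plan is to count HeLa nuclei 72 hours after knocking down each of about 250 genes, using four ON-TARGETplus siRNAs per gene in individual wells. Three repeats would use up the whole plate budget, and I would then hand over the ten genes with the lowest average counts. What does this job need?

A quick top ten could hand the student repeatable off-target effects, with no plates left to expose them. Sequence differences outweigh technical noise, so I need room for new siRNAs. Pooling each set of four can rank as reproducibly in HeLa kinase screens at a quarter of the space. Since labs disagree about this, I'll run random phosphatases both ways in duplicate and compare each format's correlation with averaged, independent siRNAs from another company. If I can exclude a meaningful loss, I'll screen pools twice and choose the ten from hits that new sequences confirm.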